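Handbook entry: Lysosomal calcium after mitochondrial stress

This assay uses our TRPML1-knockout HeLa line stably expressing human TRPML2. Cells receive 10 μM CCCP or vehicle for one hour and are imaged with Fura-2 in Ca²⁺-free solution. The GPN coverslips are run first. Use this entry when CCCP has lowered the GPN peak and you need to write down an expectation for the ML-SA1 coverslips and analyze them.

Most people would predict a smaller agonist peak from the smaller store, and here that is right. The prediction can fail when oxidants sensitize TRPML1, whose increased opening can outweigh partial depletion even with overexpression. These cells lack TRPML1, and TRPML2 is oxidant-insensitive.

1. Expect a lower ML-SA1 peak, because driving force falls without a gain in gating.
2. Use fresh sister coverslips, because GPN disrupts lysosomes.
3. Divide treated by vehicle peaks after baseline subtraction, so resting differences are excluded.
4. Report two reduced responses as consistent with depletion, since both depend on stored Ca²⁺.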